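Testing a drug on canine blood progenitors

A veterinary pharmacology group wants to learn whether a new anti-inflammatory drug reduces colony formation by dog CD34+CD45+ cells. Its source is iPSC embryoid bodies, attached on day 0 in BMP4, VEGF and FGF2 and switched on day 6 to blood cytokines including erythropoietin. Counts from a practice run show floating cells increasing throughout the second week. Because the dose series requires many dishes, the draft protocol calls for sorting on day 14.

Harvest around day 7, and obtain extra cells by plating more wells. In this system, double-positive cells emerge around days 6–7, when the cytokines have barely been added, and can disappear by day 9. Floating cells keep accumulating but become overwhelmingly erythroid, so a day 14 sort could leave almost nothing to test.

Evidence for this window is limited to one protocol, so confirm it in the chosen line. Stain floating and adherent fractions daily from day 5 to day 9, and multiply viable cells per well by the double-positive fraction. Divide the number of cells required by the best daily yield to estimate the wells needed, allowing for sorting losses.

As a precaution, keep floating cells at the medium change and combine them with the gently dissociated adherent layer at harvest. Sort live, single CD34+CD45+ cells, distribute them equally across drug and vehicle dishes of methylcellulose, and score after 14 days. Express counts relative to vehicle. The resulting curve describes primitive-like progenitors and may not predict the response of adult marrow.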